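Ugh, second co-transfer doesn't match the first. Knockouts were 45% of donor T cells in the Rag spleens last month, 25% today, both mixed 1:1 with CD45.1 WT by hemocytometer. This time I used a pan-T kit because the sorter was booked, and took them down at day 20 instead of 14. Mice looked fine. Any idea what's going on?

My best bet is the pan-T kit. If you sorted naive cells last time, you've now added Tregs and memory cells, and their proportions and the CD4:CD8 ratio may differ between genotypes. Unequal purity or counting could also skew your 1:1. Alternatively, a real knockout disadvantage had six more days to show.

Split both harvests into CD4 and CD8 in your existing files, gating tightly on CD3 or TCR beta to exclude CD45.2 host cells. A CD8-only deficit may not be your gene, since CD45.1 CD8 cells can outcompete even wild-type CD45.2 cells in these hosts. Then kit-purify a spleen of each genotype and compare CD3, CD4, CD8, CD44, CD62L and Foxp3. Different compositions implicate the prep, while matching ones favor timing, counting or that CD8 bias.

Next time, use the original sort (or a naive kit), stain the injected mix and normalize to it, and harvest at both days 14 and 20. Add a wild-type littermate versus CD45.1 group as your baseline for each subset.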